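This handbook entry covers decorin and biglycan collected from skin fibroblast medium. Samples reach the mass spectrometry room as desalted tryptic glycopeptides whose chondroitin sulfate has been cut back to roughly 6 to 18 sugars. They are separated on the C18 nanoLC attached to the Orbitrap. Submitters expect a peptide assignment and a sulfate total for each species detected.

1. Acquire only positive ions, spraying near 1.8 kV. Gentle ionization appears to shed little sulfate, so polarity switching wastes cycle time.
2. Use HCD to identify peptides, but never to count sulfates, because collisions remove them extensively.
3. Subtract the peptide, unsulfated sugars, and any other additions from the neutral MS1 mass, then divide by 79.9568. This counts sulfates before fragmentation.
4. Confirm that decorin carries roughly one sulfate per GalNAc near the linker, since evidence across instruments is lacking. If it falls well short, soften the source and label existing counts as minimums.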